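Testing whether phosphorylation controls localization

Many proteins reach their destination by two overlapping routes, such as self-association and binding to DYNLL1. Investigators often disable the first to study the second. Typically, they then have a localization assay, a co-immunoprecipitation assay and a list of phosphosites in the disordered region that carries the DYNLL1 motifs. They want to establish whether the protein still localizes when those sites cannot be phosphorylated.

Choose substitutions only after mapping everything the partner holds. DYNLL1 recognises three anchor residues but binds roughly eight. An alanine replacing a serine five positions upstream can reduce affinity, and a substitution in a second motif can reduce it further. Once self-association is disabled, localization may collapse despite residual binding.

In the absence of a structure, reserve each anchor together with at least five residues before it and a short stretch after it. Reserve marginal positions as well. Convert only the unreserved sites in the principal mutant, and examine reserved sites in additional constructs, one at a time and in combination.

Assay all constructs alongside the parent and an anchor-disabled control in the sensitized background, because intact self-association can conceal damage. Measure binding before and after kinase activation. If activation changes nothing, a mutant's defect probably reflects the altered binding site, which unphosphorylated fragments can test directly.

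This guidance rests on limited evidence from one protein pair. Other partners require their own boundaries, and the precaution does not apply to those that recognise the phosphate itself.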